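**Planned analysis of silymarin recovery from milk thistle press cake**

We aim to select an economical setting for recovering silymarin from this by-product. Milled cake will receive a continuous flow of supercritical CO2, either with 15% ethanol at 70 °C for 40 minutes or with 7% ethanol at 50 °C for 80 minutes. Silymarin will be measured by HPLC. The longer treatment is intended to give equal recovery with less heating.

The second treatment relies on time to offset reductions in both ethanol and temperature, either of which can lower the plateau of a plant extraction. Because outcomes differ among laboratories, we will check that treatment's own trajectory. Fractions taken every ten minutes will be assayed and summed per gram of cake. A curve that levels off beneath the first treatment's yield will be rejected in favour of stronger conditions. For one still ascending, we will cost the late fractions, adopting the longer treatment only where their silymarin repays the additional time and solvent.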